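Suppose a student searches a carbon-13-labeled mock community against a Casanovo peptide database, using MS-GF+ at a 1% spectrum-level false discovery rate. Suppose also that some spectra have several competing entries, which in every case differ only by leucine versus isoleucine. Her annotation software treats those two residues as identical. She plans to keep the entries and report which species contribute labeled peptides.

1. When do competing database entries cause trouble?

In mock communities with labeled E. coli, permissive Casanovo databases let same-mass variants take spectra from reference peptides. Keeping only predictions above 0.99 before searching recovers reference matches.

2. Can the competition described here change her species assignments?

No. Her competitors differ only by leucine and isoleucine, which the annotation reads as one residue. Whichever entry wins, the same species receives the label.

3. What should she do with these entries?

She should keep them and annotate the results as planned.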